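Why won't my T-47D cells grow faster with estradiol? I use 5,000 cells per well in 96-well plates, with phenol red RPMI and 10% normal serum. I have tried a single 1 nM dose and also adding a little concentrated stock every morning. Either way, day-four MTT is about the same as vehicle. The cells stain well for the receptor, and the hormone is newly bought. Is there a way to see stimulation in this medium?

**Best answer:** Flat plates like yours often arise because the cells condition their medium with factors that encourage growth and dampen the estradiol response. Your morning additions leave all of that in place, as would a larger dose or volume. Saturation is doubtful with only about 7 pM estradiol coming from serum and little activity from phenol red.

Drop to 1,000 cells in 100 µL. The next day, empty a few wells at a time and immediately add 100 µL of warm, fresh medium down the side, already containing 1 nM estradiol or matched solvent. **Empty and refill every well each day until you read.**

Try this beside your old routine at both densities, reading on days two and four. Use (treated − blank)/(vehicle − blank), with vehicles handled identically, and pick conditions where stimulation persists without confluence. Refed controls often grow more slowly, but make sure you are not sucking cells off.

This advice rests on one laboratory's work, mainly in larger wells, so verify your gain with cell counts.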